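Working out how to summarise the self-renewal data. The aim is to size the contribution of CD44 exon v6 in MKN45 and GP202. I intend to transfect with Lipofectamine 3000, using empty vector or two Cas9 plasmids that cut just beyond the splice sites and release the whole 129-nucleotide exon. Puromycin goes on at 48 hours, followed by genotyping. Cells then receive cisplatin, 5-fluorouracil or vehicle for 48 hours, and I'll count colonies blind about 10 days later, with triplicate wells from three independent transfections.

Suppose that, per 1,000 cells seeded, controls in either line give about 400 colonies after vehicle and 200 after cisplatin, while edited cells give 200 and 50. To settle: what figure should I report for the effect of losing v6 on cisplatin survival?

Your edited cells form half as many colonies without any drug, so each group needs its own vehicle baseline. Control survival is 200/400, or 50%, and edited survival is 50/200, or 25%. Comparing 50 with 200 directly would fold the baseline defect into the drug effect.

One concern is whether the edit removes v6 or disables CD44 altogether. However, 129 nucleotides is exactly 43 codons, and removing the exon with both splice sites should let its neighbours join in frame. You should therefore retain CD44 lacking v6. Residual unedited alleles could dilute the effect, but your genotyping will show whether they are common enough to matter, and the figure properly describes the edited population.

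I would report that v6 deletion halved clonogenic survival after cisplatin, from 50% to 25%, at the dose tested. That is a relative surviving fraction of 0.5, or a drop of 25 percentage points. Calculate the ratio within each transfection and summarise it separately for each line. Report the fall in untreated plating efficiency, from 40% to 20%, as a separate effect on colony formation.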